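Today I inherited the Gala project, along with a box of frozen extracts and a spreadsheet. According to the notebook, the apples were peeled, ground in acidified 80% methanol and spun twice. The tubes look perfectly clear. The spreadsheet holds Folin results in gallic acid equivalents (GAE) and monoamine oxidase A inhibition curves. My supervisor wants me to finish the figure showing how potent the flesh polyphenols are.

I could just fit the curves, but that assumes polyphenols are the only inhibitors present. Spinning removes only what precipitates. Apple thaumatin-like protein is unusually stable and can stay dissolved, probably helped by water from the flesh. That protein fraction inhibits monoamine oxidase A, so my figure needs separated material.

First I'll see what is there. I'll put extract worth 20–35 mg of flesh on reducing 15% SDS-PAGE, next to plain sample buffer. With Coomassie I expect a band near 33 kDa, although the predicted mass is nearer 26. Naming it will take mass spectrometry. I'll also run Bradford and Folin assays, checking Bradford against the band because phenolics skew it.

Next comes the essential part. I'll load 1 mL on our 120 mL Superdex 75, running 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl at 1 mL/min and watching 280 nm. Protein should arrive around 72 mL. I mustn't stop at one column volume, since polyphenols stick and should appear around 108 and 156 mL. Injecting 1 mL of 1 M NaOH will free the last pool, which I'll neutralise straight away before it degrades.

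Then I'll make sure the polyphenol pools show no band and measure their GAE afresh. Crude extract, protein and pools each get an inhibition curve with a matching buffer blank. The figure will give polyphenols in GAE and protein in µM protein.

For orientation, the protein's share is crude IC50 × (moles of protein per mole of GAE) ÷ protein IC50. That assumes additivity, which may fail, so I'll rely on what removing the protein actually does.

The evidence behind this is from only one cultivar in vitro, so my extracts could differ. My legend should also say that polyphenols bound to the protein haven't been ruled out.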